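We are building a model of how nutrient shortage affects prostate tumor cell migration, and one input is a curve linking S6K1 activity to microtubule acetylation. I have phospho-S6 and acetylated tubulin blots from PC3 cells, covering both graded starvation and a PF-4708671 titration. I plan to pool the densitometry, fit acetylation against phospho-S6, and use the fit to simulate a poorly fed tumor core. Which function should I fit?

Fit the treatments separately, and base your simulation on starvation alone, choosing its function from those points. The slopes will probably have opposite signs: as phospho-S6 declines, acetylation should rise with starvation but sink with PF-4708671. Pooling could flatten or reverse your curve.

Equal phospho-S6 conceals different forms of S6K1. Starved cells lose Thr389 phosphorylation, while drug-treated cells gain it, perhaps losing the form that sustains acetylation. This account is tentative, so reprobe both series for phospho-Thr389 over total S6K1 and plot control-normalized acetylated-to-total tubulin against that too.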